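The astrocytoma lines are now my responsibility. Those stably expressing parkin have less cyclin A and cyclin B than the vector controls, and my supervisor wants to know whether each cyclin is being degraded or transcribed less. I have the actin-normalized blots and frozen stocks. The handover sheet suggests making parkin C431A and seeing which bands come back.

Returning bands would not settle this. C431S can lose cyclin mRNA repression, so C431A might too, and I would wrongly call that degradation.

I will instead give intact parkin an N-terminal nuclear export signal, confirm nuclear depletion and match wild-type abundance to it. Then I will measure both cyclins' transcripts and proteins. If repressed mRNA recovers but protein stays low, I will suspect dual control. If both recover, I will favor repression. Because the method is lightly tested and misses nuclear degradation, I will also check half-lives and promoter occupancy.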